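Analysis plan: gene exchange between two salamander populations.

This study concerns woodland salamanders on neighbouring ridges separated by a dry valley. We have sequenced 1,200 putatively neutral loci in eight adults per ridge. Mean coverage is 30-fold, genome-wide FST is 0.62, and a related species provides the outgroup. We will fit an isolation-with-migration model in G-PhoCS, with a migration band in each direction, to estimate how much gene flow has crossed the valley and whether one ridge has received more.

Interpretation depends on how thoroughly the populations are mixed. When gene flow exceeds about one effective migrant per generation, replicate G-PhoCS runs can disagree in size and direction, probably because near-panmixia leaves little directional information. An FST of 0.62 places these salamanders far from that condition. We will therefore estimate and report directional migration in the standard way, without a dedicated simulation study of false asymmetry.

1. We will run three independently seeded chains as a routine convergence check, discard burn-in and inspect the traces.
2. After removing output scaling, we will convert each chain's samples using Nm(A to B) = M(A to B) × θ(B) / 4. Here M is the mutation-scaled migration rate, and θ(B) is the mutation-scaled size of the recipient population.
3. With chains in agreement and both values below 1, as expected, we will present each direction's posterior median and 95% credible interval.
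4. We will describe one ridge as receiving more migrants if the posterior difference between the two directions supports that conclusion.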